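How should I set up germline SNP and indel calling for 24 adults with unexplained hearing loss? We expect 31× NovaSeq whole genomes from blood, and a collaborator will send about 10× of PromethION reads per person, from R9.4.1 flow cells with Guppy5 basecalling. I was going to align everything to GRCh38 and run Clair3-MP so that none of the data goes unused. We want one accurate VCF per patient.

Build those VCFs with Clair3 from the NovaSeq reads alone. With short reads that deep and Nanopore reads that shallow, using everything in Clair3-MP roughly triples the error, defined as 1 − F1. Combining beats Clair3 overall when Illumina is only around 10×, or when Nanopore at least matches an Illumina depth of 20× to 30×. Your samples fit neither case.

Experience differs among labs, so run this check before the full batch:

1. Find a truth sample with your sequencing chemistry that wasn't used in training. Downsample one chromosome to 31× Illumina and 10× Nanopore.
2. Call each read set with your best single-platform caller, then call them together.
3. Score SNPs and indels separately, both chromosome-wide and in regions relevant to your hearing-loss genes.
4. Divide the joint error by the best single-platform error. If the result is about one, try a second subsample.

Unless that ratio is below one for the variants and regions you need, process all 24 patients from Illumina alone.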